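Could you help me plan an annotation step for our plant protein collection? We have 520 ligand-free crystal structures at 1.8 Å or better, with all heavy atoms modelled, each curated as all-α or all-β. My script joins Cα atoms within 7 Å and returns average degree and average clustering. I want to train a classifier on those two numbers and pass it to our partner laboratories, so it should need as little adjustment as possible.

Change how you define a link first. At 7 Å the classes will overlap heavily. Cα networks do separate them around 5.5 Å, but that advantage is gone by 5.0 Å. Your complete coordinates allow a more forgiving construction.

1. Connect residues only if they are consecutive, or have a hydrogen-bond donor and acceptor within 3.8 Å (main or side chain), hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogen and oxygen within 6.0 Å, or disulfide sulfurs within 2.2 Å. Accepting every heavy-atom contact loses the distinction.
2. Recalculate your two averages. Expect the all-α proteins to be higher in both.
3. Set aside whole families, and fit a logistic regression on the remainder.
4. Tune the hydrogen-bond distance on that training portion. Roughly 3.4 to 5.0 Å should work, whereas 3.2 Å is too strict. The hydrophobic distance needs little attention.
5. Measure accuracy for each class on the reserved families, since independent validation of this recipe is limited.

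Tell your partners the usable distance range, and warn them that mixed folds overlap both classes.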